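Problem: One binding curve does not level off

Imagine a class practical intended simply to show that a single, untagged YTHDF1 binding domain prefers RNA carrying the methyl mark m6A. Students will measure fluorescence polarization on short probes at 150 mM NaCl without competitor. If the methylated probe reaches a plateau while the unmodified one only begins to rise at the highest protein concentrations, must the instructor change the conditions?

No change is needed. This is the expected appearance of selective binding: the protein saturates its preferred RNA at concentrations too low to bind much of the other.

Buffer does hide a preference in a similar-looking assay. GST carrying three MBD1 domains, tested by polarization on short DNA without competitor, distinguishes methylation poorly at 150 mM NaCl and well at 300–400 mM. Not every laboratory sees this alike, which is why people using that fusion should compare salts for themselves.

This practical uses a single YTHDF1 domain. Although it loses selectivity at low salt, it already prefers methylated RNA at 150 mM, and well-separated curves show directly that the preference is not being masked.

Have the students plot both curves on the same axes against the logarithm of protein concentration. They can fit the methylated curve and describe binding to unmodified RNA as too weak to quantify over that range. Keep the buffer at 150 mM and report the preference for m6A.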